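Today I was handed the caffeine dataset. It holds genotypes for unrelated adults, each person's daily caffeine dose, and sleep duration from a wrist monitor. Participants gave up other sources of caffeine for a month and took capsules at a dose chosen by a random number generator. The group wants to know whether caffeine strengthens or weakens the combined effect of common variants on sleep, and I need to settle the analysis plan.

My first thought is to build an interaction polygenic score and multiply it by dose. Is there any reason not to?

That product misleads when the exposure is a heritable trait whose genetic effects might be modified by the outcome. The exposure then contains a genetic value times the outcome, so the product predicts the outcome by construction, whatever standard errors I use. If I had habitual coffee intake, I would put its polygenic score in the product and test both directions.

But these doses came from a random number generator. Neither genes nor sleep could have influenced them, so the direction is known, and a polygenic score for dose would be noise. I will use assigned dose itself.

I will split the sample 80:20 and, in the larger part, regress sleep on each variant, dose, their product and covariates. Those weights give me an additive score, S_add, and an interaction score, S_int, in the smaller part, where I will fit:

sleep ~ S_add + dose + S_int + S_int×dose + covariates.

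I will test the product with robust standard errors, since sleep may vary more at high doses.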